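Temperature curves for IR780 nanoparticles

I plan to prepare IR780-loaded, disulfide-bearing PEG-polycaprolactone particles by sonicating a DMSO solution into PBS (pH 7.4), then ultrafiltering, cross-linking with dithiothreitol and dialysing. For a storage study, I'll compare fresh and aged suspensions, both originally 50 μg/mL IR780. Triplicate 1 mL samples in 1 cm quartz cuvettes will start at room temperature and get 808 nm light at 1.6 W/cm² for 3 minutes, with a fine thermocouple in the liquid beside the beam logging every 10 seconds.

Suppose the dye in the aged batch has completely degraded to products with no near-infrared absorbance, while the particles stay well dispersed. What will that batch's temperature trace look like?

With no near-infrared absorber left, the aged batch should give an almost flat trace, like PBS alone. PEG and polycaprolactone do not absorb appreciably at 808 nm, and scattering by dispersed particles redirects light without turning it into heat.

What could undo this is heating of the water or of the thermocouple itself. Water absorbs roughly 2% of 808 nm light over 1 cm. If the beam covers about 1 cm², that deposits around 30 mW, or 5–6 J in 3 minutes. Since 1 mL needs about 4.2 J per degree, the rise would be roughly 1.4 °C before any loss to the cuvette and air, and less with a smaller spot. Quartz absorbs negligibly, and the thermocouple sits outside the beam, where it receives only weak scattered light.

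The expectation holds. The aged suspension will stay close to room temperature, drifting upward by around a degree and essentially overlapping a PBS blank, while the fresh suspension should climb quickly, by a few tens of degrees as a rough estimate.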